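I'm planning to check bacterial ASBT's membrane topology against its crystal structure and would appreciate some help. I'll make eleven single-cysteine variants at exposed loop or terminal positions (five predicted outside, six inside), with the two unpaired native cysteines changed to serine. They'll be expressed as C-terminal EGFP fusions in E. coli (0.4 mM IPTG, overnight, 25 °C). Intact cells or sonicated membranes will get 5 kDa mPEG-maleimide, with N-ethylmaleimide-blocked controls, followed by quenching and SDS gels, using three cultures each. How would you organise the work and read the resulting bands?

The scan detects folded EGFP, and a shift reports PEG attached to that fusion. An absent shift can therefore mean an inward position, a buried thiol or failed reagent delivery, which is why the paired preparations matter.

One concern is that the substitutions alter the fold. To falsify the map, they would have to reorient helices in much of the fluorescent population. Two serines replacing unpaired cysteines, plus one exposed substitution, are unlikely to do so, and aggregated fusions tend to fluoresce poorly. Even reduced transport would rarely mean altered topology. Variants with weak fluorescence or anomalous labelling would merit detergent size-exclusion and uptake checks.

Delivery is the other concern, since the outer membrane restricts 5 kDa PEG. Poor access would leave all eleven sites unshifted in cells, whereas inner-membrane damage would expose both groups. Either failure would be recognisable.

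The work should begin with the cysteine-free parent, one outside variant and one inside variant, establishing background and access, with gentle outer-membrane permeabilisation if needed. Each culture is then split into intact and sonicated portions, with and without preblocking. Samples are quenched with excess thiol before lysis or SDS, run unboiled, and scored as shifted over total fusion fluorescence. The five outside sites should shift in both preparations, and the six inside sites only after sonication. Preblocking should abolish the shifts, which may be partial and exceed 5 kDa in apparent size. A site negative in both preparations remains unassigned. The expected pattern would support the crystal topology.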